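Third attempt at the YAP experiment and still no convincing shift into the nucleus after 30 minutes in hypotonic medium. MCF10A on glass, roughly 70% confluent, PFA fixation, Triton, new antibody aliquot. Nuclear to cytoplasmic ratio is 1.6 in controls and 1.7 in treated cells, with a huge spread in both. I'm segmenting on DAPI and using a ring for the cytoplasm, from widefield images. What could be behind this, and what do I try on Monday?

My best bet is that your controls are already YAP active. Glass is very stiff, and at 70% confluence many MCF10A cells have nuclear YAP, leaving little room for a rise. Mixing crowded cells with spread ones at colony edges would also explain the scatter.

The other likely causes, in order, are these:

- Your measurement may be compressing the difference. Widefield includes cytoplasm above and below the nucleus, and swelling changes that contribution. Subtract background, erode the nuclear mask slightly, and use a narrow ring that excludes neighbouring nuclei and bare glass. Use confocal if you can.
- The stimulus may be too weak or mistimed. Some cells can buffer even half-strength medium with little rise in membrane tension. Evidence on this is mixed and it may not hold for MCF10A, so check with a second dose. Cells also regulate their volume within minutes, so one time point could miss a transient response. Diluting with water also dilutes serum and EGF, which can lower nuclear YAP, so give controls the same dilution with isotonic saline.
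- The staining may be poor. Try 4% PFA for 15 minutes and 0.3% Triton for 10 minutes, with a secondary-only control.

Before Monday, plot the ratio against neighbour count in your existing images. If crowded cells have clearly lower ratios, the stain is probably working, and you can compare treatments within that group.

On Monday, seed for monolayers that will have been confluent for two days at treatment, and remove EGF and reduce serum for the last night. Compare isotonic medium with medium diluted 1:1 with water, fixing at 5, 15, 30 and 60 minutes. Add a stronger dose of one part medium to three parts water, checking that the cells stay attached and intact. Include untreated sparse cells as a high reference and dense cells as a low one. I would expect roughly 2 or above and 1 or below, respectively.

If those references don't separate, fix the staining or imaging first. If they do and neither dose does anything, confirm that the cells swell, though that alone doesn't prove tension rose. Then try intermediate density or gels of about 1 kPa, since tight monolayers can resist activation. Compare medians across independent experiments, and accept that the effect may simply be small in these cells.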